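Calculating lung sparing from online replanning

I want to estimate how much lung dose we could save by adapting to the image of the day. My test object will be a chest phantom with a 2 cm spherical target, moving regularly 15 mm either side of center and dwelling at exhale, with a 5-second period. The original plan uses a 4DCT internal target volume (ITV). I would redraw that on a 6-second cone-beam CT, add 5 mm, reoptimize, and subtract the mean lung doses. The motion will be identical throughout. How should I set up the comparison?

Validate the redrawn ITV before you calculate any dose. With a small target and this much exhale-weighted motion, a 6-second envelope can collapse to barely more than the sphere. The optimizer would then report impressive lung sparing by leaving part of the target's path untreated. Your 5 mm margin cannot make up for losing most of a 30 mm excursion.

1. Work out the expected volume. A sphere of radius r moving in a straight line with amplitude A from center sweeps out V = (4/3)πr³ + 2Aπr². Yours sweeps about 13.6 cm³, while the sphere alone occupies about 4.2 cm³. Check your 4DCT maximum intensity projection (MIP) against that geometry.
2. Take a cone-beam scan of about 60 seconds as the daily image. It can closely recover the MIP volume for regular motion of this size. Changing the fast scan's reconstruction algorithm is no substitute.
3. Register it to the planning images on the phantom body.
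4. Segment at −600 HU, and edit manually at level −375 HU and width 625 HU. Compare the volume and the inhale end with the MIP.
5. Keep the 4DCT ITV as the coverage reference. Reoptimize with the same margin and objectives, and confirm that both plans cover that whole volume.
6. Only then subtract the adapted mean lung dose from the original, using the same lung definition. Because your motion is unchanged, expect little real saving.

If you hope to use fast images eventually, find their limit first. Acquire three fast scans and one slow scan with your smallest target and largest exhale-weighted motion. Have them contoured blind at the usual threshold and a lower one, then compare with the known path. Recovery only at the lower threshold means revising and validating your contouring. Recovery only on the slow scan means retesting at smaller amplitudes.

For this comparison, use the slow scan and discard any saving that depends on an ITV reduced from the fast image alone.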